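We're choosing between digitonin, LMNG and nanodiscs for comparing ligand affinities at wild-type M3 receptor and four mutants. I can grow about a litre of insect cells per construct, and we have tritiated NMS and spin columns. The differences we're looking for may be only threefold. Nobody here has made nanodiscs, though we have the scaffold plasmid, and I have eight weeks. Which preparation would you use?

I would use LMNG with cholesteryl hemisuccinate (CHS). It generally preserves muscarinic receptors well, suits spin columns and is consistent enough to resolve threefold differences. Digitonin is the fallback if a mutant loses activity, but use one lot throughout. Nanodiscs are better for questions about lipids or G protein coupling, but learning them with five constructs could consume your eight weeks.

1. In weeks one to three, express the constructs and freeze membrane aliquots. A litre each should be ample, and purification is unnecessary. Measure NMS binding in membranes as your reference.

2. In week four, solubilize wild type and the weakest mutant in 1% LMNG with 0.1% CHS for one to two hours at 4 °C. Clarify, dilute to a matched detergent concentration, ideally near 0.01%, and equilibrate the columns in that buffer. Check that binding reaches a stable plateau by following it overnight, since NMS binding to M2 in digitonin can overshoot and take hours to settle. M3 may not do this, but if binding falls and then holds steady, use that later plateau. Continuing loss suggests inactivation.

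3. In weeks five to seven, measure each construct's own NMS Kd and use it to calculate Ki. Keep depletion below 10%, include wild type every day, and compare pKi values from at least three independent solubilizations. That leaves a week for repeats.

If your question does not require soluble receptor and you can borrow a filtration manifold, do the whole comparison in membranes. That also avoids mistaking a mutant's detergent sensitivity for altered affinity.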